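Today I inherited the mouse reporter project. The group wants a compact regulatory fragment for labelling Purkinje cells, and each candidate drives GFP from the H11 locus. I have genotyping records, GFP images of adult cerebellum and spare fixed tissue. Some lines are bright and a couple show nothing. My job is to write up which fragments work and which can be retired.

Most people would start by cutting more brains from the dark lines and looking harder for GFP. But if a line has lost its Purkinje cells, or they have changed identity, every extra brain could be dark however good the fragment is. The common locus, correct genotypes and bright lines don't tell me whether these particular mice have the cells. I need to see them by a means independent of the transgene.

I'll co-stain for calbindin and GFP, using primaries from different hosts and spectrally separate secondaries. I'll aim for about ten age-matched brains per line, with a bright line processed alongside.

Calbindin labels other neurons too, so I'll locate the Purkinje layer between the molecular and granular layers. I'll image matched sections through their depth and score both channels for each animal, taking normal intensity and cell density from the controls.

GFP in calbindin-positive Purkinje cells means active. Normal calbindin without GFP means no detectable activity in adults. If both are missing, the line is inconclusive, and I can't retire that fragment as inactive.

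For those double negatives, I'll look at calbindin in the same animal's hippocampus. Signal there argues against a failed stain, while none anywhere means restaining. Then I can try PCP4 as a second marker, a nuclear stain, cerebellar morphology and an independent founder. Missing calbindin could point to a harmful phenotype, but wouldn't prove death or implicate the fragment.

My report will keep the three categories apart. The success rate will be active lines over all tested lines, since omitting unresolved ones would flatter it.

With animal counts, I'll write either "GFP was undetectable in calbindin-positive Purkinje cells" or "Neither signal was detected, so cell loss is possible and activity is undetermined." Anything not yet co-stained gets "No GFP seen; Purkinje cell presence not assessed."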